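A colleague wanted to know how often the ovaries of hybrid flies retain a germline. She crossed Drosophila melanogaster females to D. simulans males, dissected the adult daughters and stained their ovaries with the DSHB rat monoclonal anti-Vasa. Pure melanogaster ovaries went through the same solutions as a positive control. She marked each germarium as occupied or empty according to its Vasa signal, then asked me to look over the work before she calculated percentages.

In these hybrids, only the simulans form of Vasa has been detectable from the germarium through stage 3, with the melanogaster form appearing later. Her monoclonal recognizes melanogaster Vasa but not simulans Vasa, so it could miss nearly every occupied germarium. Her control cannot expose the error, because pure melanogaster germ cells make the recognized protein from the start.

I advised her to stain again with an anti-Vasa that she has shown to label germaria of both parental species. She should set exposure on hybrid germaria, where signal may be faint, and confirm apparently empty ones using Traffic jam for somatic cells and alpha-spectrin for spectrosomes and fusomes. She can then divide occupied germaria by all those scored. Considerable real loss is likely, but her present negatives mean only "no detectable melanogaster Vasa."

The evidence for the delay is qualitative and limited to one cross. To check her own, she can apply both Vasa antibodies together and find what fraction of germaria labeled by the cross-reactive one the monoclonal misses.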